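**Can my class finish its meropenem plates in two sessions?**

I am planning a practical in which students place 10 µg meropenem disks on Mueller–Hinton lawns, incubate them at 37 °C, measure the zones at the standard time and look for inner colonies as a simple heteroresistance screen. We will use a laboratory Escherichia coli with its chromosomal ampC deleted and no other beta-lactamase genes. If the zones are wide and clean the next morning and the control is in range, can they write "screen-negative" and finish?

Yes, two sessions are enough for that strain.

The case that calls for a third is an isolate known or suspected to make an OXA-48-like carbapenemase. Its meropenem zone can look clean at 20 hours and hold colonies by 40, so the plate goes back into the incubator before the screen is called negative. That delayed growth depends on avibactam-sensitive beta-lactamase activity. Your E. coli makes no beta-lactamase, so the activity it requires is missing.

Run the practical as you intended. Have the students check the control first, measure each diameter to the nearest millimetre and look up the category in your breakpoint table. Then have them inspect the whole zone under good light. If anyone does find inner colonies, check purity and identity before interpreting them, since mixed cultures are common in a teaching lab.

It is worth keeping the exact term "screen-negative" on the worksheet, because a disk test can miss rare resistant cells in any strain. For wide, clean zones, let them record that result and send the plates for autoclaving the same morning.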